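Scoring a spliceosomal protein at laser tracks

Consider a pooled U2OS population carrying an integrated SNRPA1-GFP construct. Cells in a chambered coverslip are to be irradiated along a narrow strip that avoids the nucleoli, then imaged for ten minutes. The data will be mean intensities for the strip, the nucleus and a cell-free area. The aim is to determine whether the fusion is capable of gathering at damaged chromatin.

Include inhibitor-treated chambers from the outset. At stable expression levels, this fusion accumulates weakly or not at all in untreated U2OS cells, but it is recruited once transcription or splicing is inhibited. Untreated chambers alone therefore give a misleading answer about its capacity.

Assign chambers to vehicle, DRB (50 μM) and spliceostatin A (100 nM), and provide a GFP-only control. Incubate for one hour, avoiding much longer exposures, which disturb the damage response itself. Take a baseline image, irradiate at fixed settings, and resume imaging at once.

After subtracting the cell-free reading, compute

R(t) = [strip(t)/strip(before)] / [nucleus(t)/nucleus(before)].

Recruitment is a rise above one larger than the fluctuations in undamaged regions. Its appearance under these treatments does not establish that native SNRPA1 ordinarily accumulates.

When no chamber responds, verify damage with γH2AX staining and try transient expression at about two to four times the stable level before accepting a negative. When only the DRB or spliceostatin A chambers respond, score the fusion as showing inhibitor-dependent recruitment.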